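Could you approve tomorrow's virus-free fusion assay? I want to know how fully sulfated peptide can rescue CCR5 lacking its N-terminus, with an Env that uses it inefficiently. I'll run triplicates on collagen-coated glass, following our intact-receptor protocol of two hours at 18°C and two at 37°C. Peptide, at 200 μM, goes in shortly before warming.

Not yet. Your protocol was built around one candidate, and such protocols can conceal what another can do. Some fungal enzymes, for instance, look dead when screened with the glutathione that speeds up their relatives, though they work without it. Your truncated receptor would likewise look less rescuable than it is.

Its slow step appears to be engagement after the peptide has bound, so late addition forfeits the benefit of the hold. It also needs more warmth than intact CCR5. Add peptide as you combine the cells, and hold for two hours just cool enough to stop fusion, around 27°C. Reserve 18°C for the intact wells. Then warm everything to 37°C for two hours, leaving the peptide in.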